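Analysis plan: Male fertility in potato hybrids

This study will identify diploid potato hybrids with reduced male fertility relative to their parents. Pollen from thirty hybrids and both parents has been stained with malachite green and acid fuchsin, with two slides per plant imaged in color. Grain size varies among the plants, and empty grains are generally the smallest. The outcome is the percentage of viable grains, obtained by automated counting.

The usual first choice would be a single particle size range, wide enough for empty grains, applied to both the red channel (all grains) and the green channel (cytoplasm). We will instead set the lower limit separately for each. Viable pollen can carry small fuchsin-stained blobs, thought to be expelled cytoplasm, that are detected only in green. With f counted blobs per viable grain, the estimate is multiplied by 1 + f. A hybrid at 50% with one blob per five viable grains would read 60%, and further imaging would not correct it.

**Calibration.** We will first survey raw images of each genotype for blobs. Channels will be split, thresholded independently, and processed by dilation, hole filling, erosion, and watershed. We will then measure manually labeled empty grains, viable grains, and blobs across genotypes.

**Size limits.** The red minimum will lie below the smallest empty grains. The green minimum will lie just below the viable grains of the genotype with the smallest pollen, so that it is not penalized. Empty grains will still enter the denominator through red. Maximum area and circularity will remain permissive, and size alone will never define viability.

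**Estimation.** We will count about 1,000 grains per sample from fields holding roughly 30–280 each. Viability will equal 100 × green count / red count, using totals across the sample's fields.

**Verification.** Overlays must show that every green detection is an intact grain with a red counterpart. We will count under both the low and the raised green minimum and review the excluded objects, starting with the hybrids that drop most. Automated and manual percentages will be compared genotype by genotype, because neither pooled correlation nor agreement between slides excludes this bias. If blob and viable grain areas overlap, we will count manually or validate a rule demanding a matching red object.

**Limitations.** The approach comes from grapevine, and its benefit in potato is unknown until these checks are done. Our conclusions will concern staining and will not extend to germination.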